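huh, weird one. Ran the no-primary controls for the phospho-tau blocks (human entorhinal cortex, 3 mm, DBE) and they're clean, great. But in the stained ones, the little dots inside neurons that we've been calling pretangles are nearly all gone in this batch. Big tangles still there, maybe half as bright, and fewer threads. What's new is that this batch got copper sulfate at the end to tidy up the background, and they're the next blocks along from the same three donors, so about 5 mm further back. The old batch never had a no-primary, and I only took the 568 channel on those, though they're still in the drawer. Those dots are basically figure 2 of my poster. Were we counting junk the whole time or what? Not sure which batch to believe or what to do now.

My best bet is that many of those dots were lipofuscin, though you can't be sure yet. It forms granules inside aged neurons, glows at 568, and is what copper quenches. Pretangles usually show diffuse or finely granular staining through the soma and into dendrites. But your tangles dimmed and you lost threads, so copper probably cost you real signal too, possibly including faint pretangles. Applied after staining, it can suppress the label in cleared blocks, and washing is unlikely to bring it back. The clean controls can't settle it if they also had copper. A 5 mm shift can change tau burden, but is unlikely to erase the dots in all three donors.

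Get the old blocks out and image the same neurons at 568, 488 and 640, using whichever channels have no dye in them. Lipofuscin will show the same granules across channels, often clumped to one side of the nucleus, whereas real label should be largely confined to 568. Use the tangles as your positive reference, and score a few dozen cells per donor, since a neuron can contain both. That should take an afternoon.

If it's ambiguous, cut neighboring pieces from spare tissue and run primary and no-primary, each with and without copper, at identical settings. Clear them like your blocks, since thin sections may understate the loss. Dots in the untreated no-primary are autofluorescence, and the stained pair shows what copper costs you. Phospho-tau with DAB on a thin section is a good independent check.

For the poster, hold off on both sets of counts and don't pool them. If the dots are 568-only and the cells look right, figure 2 stands, ideally with that control added. Otherwise, recount only cells with tau-specific signal, or rebuild the figure around tangles.

Next time, put tau in the far red, record an empty 488 channel, and include a matched no-primary. If you still need copper, apply it after any bleaching and before any antibody: 10 mM in 50 mM ammonium acetate, pH 5, for three hours, then PBS washes through overnight. The quenching should last through staining and clearing. This order may not help in every prep, so check on matched pieces that pigment dims while tangles and threads hold.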